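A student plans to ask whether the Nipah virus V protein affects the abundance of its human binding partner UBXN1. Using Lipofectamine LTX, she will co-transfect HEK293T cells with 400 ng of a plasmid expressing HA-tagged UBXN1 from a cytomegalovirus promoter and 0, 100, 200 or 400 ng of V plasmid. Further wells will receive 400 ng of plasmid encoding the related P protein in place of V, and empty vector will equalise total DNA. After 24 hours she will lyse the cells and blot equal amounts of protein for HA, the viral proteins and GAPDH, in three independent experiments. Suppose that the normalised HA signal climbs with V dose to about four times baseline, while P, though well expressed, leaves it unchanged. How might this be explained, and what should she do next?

A protein's level on a blot reflects the balance between its synthesis and its destruction. HA-UBXN1 is made from a fixed amount of plasmid with a constitutive promoter, so its level does not report regulation of the native gene. It does respond to changes in turnover, and binding partners often slow turnover by stabilising a fold or covering a degradation signal.

Could V simply raise expression from any co-transfected plasmid? The likeliest route would be relief of an interferon response, but HEK293T cells mount little such response to plasmid DNA, leaving little suppression to relieve. Total DNA is constant, and competition from a second expressed gene would tend to lower the HA signal. Moreover, P shares V's amino-terminal region, including its STAT1-binding site, yet does nothing at the highest dose. A general boost is therefore an unlikely source of a fourfold rise.

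The best explanation is that V binds and stabilises UBXN1, probably through the cysteine-rich carboxy-terminal domain that P lacks.

She should next measure turnover with a cycloheximide chase, blocking translation in cells given V, P or empty vector and blotting samples over roughly 0 to 12 hours. Each series should be normalised to its own starting signal. Stabilisation predicts that HA-UBXN1 will disappear more slowly with V, while decaying at similar rates with P and empty vector.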